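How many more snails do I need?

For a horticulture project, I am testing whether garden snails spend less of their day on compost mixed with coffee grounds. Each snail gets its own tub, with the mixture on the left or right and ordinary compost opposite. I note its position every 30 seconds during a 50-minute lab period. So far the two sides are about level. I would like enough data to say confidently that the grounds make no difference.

The usual move is to add animals until the confidence interval is narrow, but that only sharpens your picture of the first 50 minutes. A snail may spend that time withdrawn or wandering, then rest for many hours on one side. An early tie is compatible with strong avoidance over the day, whatever its interval.

Change the duration first. Set up a time-lapse camera with infrared illumination and leave it for about 24 hours. A picture every 15 minutes gives you about as many positions as you already write down, now covering both day and night.

Ignore pictures in which the snail straddles the middle. For each snail, divide its coffee-side count by its total count on the two sides and multiply by 100. Test those percentages against 50 with a Wilcoxon signed-rank test, preferably using more than 16 snails.

The one-day recommendation comes from toads and may not suit snails. Check that yours explored both composts, graph the cumulative percentage by hour, and go longer if it has not stabilized. Until then, your question remains open.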